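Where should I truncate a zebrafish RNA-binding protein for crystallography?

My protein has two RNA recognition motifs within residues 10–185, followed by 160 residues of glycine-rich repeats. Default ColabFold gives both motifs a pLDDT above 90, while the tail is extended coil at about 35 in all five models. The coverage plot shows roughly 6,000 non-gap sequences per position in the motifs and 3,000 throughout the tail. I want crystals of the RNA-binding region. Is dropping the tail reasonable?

Most people would trim the low-confidence tail and express the folded region, and that is the right way to start here.

A coil prediction for glycine-rich repeats deserves suspicion when the default MMseqs2 search has left them almost unaligned. In that situation, Jackhmmer can find far more sequences and sometimes leads to a consistent candidate fold. Your tail already has about 3,000 sequences at each position, so the search did not miss it. Expect little from repeating the search, and go ahead with ordinary construct design.

1. Superimpose the five models on the second motif, and find where its last secondary structure element ends and pLDDT falls away.
2. Check that boundary against the domain annotation and any solved relatives, so that you do not cut through a terminal helix.
3. Inspect the predicted aligned error between the motifs. If their relative placement is uncertain, consider making each motif separately as well as the pair.
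4. Design two or three constructs ending a few residues beyond the folded region. Endpoints near 188, 192 and 196 would be sensible if the boundary holds at 185.
5. Add a cleavable purification tag, test soluble expression on a small scale, and purify the best candidates.
6. Look for a single symmetrical peak on size-exclusion chromatography, and confirm that the shortened protein still binds its RNA, since glycine-rich tails can contribute to binding.
7. Set up crystallisation screens with the best-behaved construct, both alone and with a short target RNA.

In your methods, say that the tail was omitted because it was predicted as low-confidence coil despite deep alignment coverage. Call it predicted disorder, since you have not measured its conformation. Some repeats really are disordered, and this is a sound working assumption for your purpose.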